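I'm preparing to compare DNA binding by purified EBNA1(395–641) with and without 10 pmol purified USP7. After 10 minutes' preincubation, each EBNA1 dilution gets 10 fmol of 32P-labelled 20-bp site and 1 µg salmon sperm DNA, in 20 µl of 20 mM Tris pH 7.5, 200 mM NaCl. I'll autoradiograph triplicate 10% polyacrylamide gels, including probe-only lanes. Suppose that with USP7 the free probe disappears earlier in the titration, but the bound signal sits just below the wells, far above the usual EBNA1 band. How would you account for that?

Let's follow the label. It leaves the free band and enters the gel as something much slower. EBNA1(395–641) retains the USP7-binding segment around residues 436–450, so its DNA-bound dimer can pick up one or two USP7 molecules of roughly 130 kDa each. That would barely migrate through 10% acrylamide. Aggregates would more typically stay in the wells.

Could USP7 carry the probe itself? It is in thousandfold excess, but we also have roughly 8,000 times more competitor than probe by mass, plus 200 mM salt. USP7 would need strong selectivity for this site. Its amount is also constant, so it should shift probe even at the lowest EBNA1 doses. Depletion that follows the titration argues against this.

Could USP7 simply keep dilute EBNA1 off the tube walls? At roughly 65 µg/ml it could contribute to earlier depletion, but that wouldn't explain the supershift.

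We are most likely seeing a USP7–EBNA1–DNA complex, with USP7 increasing EBNA1's apparent DNA binding. We should quantify free-probe loss, check total lane counts, and count the supershift as bound. A USP7-only lane and a titration with matched BSA would confirm that reading before we attribute the gain to intrinsic affinity.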